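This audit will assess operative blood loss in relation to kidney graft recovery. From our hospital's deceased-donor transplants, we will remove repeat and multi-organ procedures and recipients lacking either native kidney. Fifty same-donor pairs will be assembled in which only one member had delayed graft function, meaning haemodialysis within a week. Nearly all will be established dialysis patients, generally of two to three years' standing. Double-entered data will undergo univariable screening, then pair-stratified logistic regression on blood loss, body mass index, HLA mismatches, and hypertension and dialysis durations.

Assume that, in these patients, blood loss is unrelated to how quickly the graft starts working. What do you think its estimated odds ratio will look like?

If I imagine this audit giving a wrong answer despite clean data and good matching, the step I return to is the outcome definition. It records a decision to dialyse, which depends on the recipient as well as the graft. Neither double entry nor sharing a donor checks that.

Could native kidneys carry someone through a week of poor graft function? That would concern me with pre-emptive transplants or people just starting dialysis. After two to three years of dialysis, though, most have too little clearance left to hide a nonfunctioning graft. To create an association, the masking would also need to be reasonably common and to track blood loss within pairs. I expect only occasional misclassification here, and dialysis duration is already in the model.

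Could bleeding itself prompt dialysis? Transfusion can add potassium, and fluid replacement can cause overload, so a recipient who bleeds heavily might be dialysed while a partner with an equally slow graft is not. That would push the odds ratio above one even under your assumption. However, first, kidney-only transplants usually lose roughly a few hundred millilitres, and differences on that scale seldom decide who needs dialysis. Bleeding would have to tip the decision in a fair number of the fifty pairs, which seems unlikely. I would still look at the dialysis indications for the few largest bleeds, since those observations have the most leverage.

I therefore expect an odds ratio close to 1, with a confidence interval spanning 1, and blood loss may well drop out at univariable screening. I would report it per 100 mL, because a per-millilitre estimate will look like 1.00 almost regardless of the truth. With fifty pairs and five predictors, the estimate could land somewhat to either side, but I see no strong reason to expect a substantial spurious association.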